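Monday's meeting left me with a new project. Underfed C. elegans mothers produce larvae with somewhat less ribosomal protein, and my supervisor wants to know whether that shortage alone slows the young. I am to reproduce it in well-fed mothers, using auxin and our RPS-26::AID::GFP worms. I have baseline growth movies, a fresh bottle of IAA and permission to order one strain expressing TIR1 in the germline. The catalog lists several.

That order matters more than any concentration I try afterward. If I pick *gld-1p*, even 1 mM may leave the hatchlings unchanged. I will get *sun-1p*, which covers the germline and early embryo, make both loci homozygous, and treat L4 mothers with 250 µM for 24 hours at 25°C.

Evidence is sparse, so I will check for a 10-15% fall in hatchling GFP per area against untreated controls. That small drop should slow growth, but I must measure at 2.5-6 hours after hatching, before levels rebound during L1.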